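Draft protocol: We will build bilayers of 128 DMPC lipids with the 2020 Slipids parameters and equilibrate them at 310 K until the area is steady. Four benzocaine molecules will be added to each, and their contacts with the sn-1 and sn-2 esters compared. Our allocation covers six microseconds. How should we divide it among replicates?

Comments: Sluggish sampling in a gel phase is no concern, since DMPC is fluid at 310 K.

The budget depends more on the fact that the groups being compared are bonded to a recently refitted backbone. A local repair can move error into adjacent atoms, and every replicate will then inherit that error.

In POPC, this update improves headgroup and glycerol order, yet roughly quadruples the sn-1 order error and levels the two esters, probably by changing how the chains leave the glycerol. The area doesn't move. For DMPC this is only a suspicion, but the backbone is the same, and six runs might agree closely on a lack of ester preference that comes from the parameters. Settle the version before dividing the time.

1. Reserve about 200 ns each for solute-free bilayers with the original and updated parameters, using identical settings and 1.4 nm cutoffs.
2. Compare each chain's order with DMPC NMR values. At sn-1 C2 and C3, flag differences above 0.02 between paired hydrogens that experiment doesn't support.
3. Check that the sn-1 ester lies deeper than sn-2, as structural reasoning predicts, beyond the block-averaged uncertainty.
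4. Give most replicates to the version that does better, probably the original, and keep enough time to repeat the key contact measurement with the other.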